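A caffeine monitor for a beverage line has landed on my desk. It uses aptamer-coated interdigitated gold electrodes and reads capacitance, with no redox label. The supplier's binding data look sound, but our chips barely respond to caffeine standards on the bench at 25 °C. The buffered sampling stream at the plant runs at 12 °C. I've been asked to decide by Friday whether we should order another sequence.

I can't condemn this sequence from a temperature we won't use. Caffeine is small and neutral, so any capacitance change should come mostly from the DNA film changing thickness. Since C = εA/t for permittivity ε, area A and thickness t, compaction raises capacitance and extension lowers it. If the aptamer is prefolded at 25 °C, it could bind without moving. Cooling may change that starting fold and uncover a signal of either sign.

I'll thermostat one chip at 8, 12, 16, 25 and 35 °C in caffeine-free stream liquid. After each baseline steadies, I'll step caffeine upward about every 15 minutes, with three repeats and a nonbinding DNA control.

Then I'll fit signed change S against concentration c using S = Smax·c/(K + c). A dependable curve at and around 12 °C means we keep the aptamer and read unsaturated samples as c = K·S/(Smax − S), with the 12 °C constants.

I'm extrapolating from limited transistor evidence, so cooling may not help. If every practical temperature is flat, I'll reorder, though I'd need calorimetry before claiming that it doesn't bind.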